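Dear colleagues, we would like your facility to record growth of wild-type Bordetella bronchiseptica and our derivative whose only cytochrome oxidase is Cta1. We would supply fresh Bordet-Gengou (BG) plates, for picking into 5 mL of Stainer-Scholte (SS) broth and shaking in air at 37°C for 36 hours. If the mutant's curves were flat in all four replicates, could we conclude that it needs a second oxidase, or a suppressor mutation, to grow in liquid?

Thank you for the details. All four replicates would enter the run from the same prior environment, one quite unlike the test itself. Whatever condition cells acquire beforehand can follow them through a transfer, and replication merely repeats its effect. A distant example is the weight loss that human natural killer cells can cause in mice when kept on stimulating cytokines until harvest. They probably arrive still activated, and resting them first can prevent it.

In your design, the BG plate supplies that history, so flat curves would support neither conclusion, and could send you hunting for a suppressor that you don't need. The Cta1-only strain does not grow in SS broth directly from BG. After one passage on SS agar, it grows at close to the wild-type rate. Nobody knows why, and no secondary mutation has been found to account for it.

Please restreak 72-hour mutant colonies and 48-hour wild-type colonies on SS agar, made with about 1.5% agar and the broth's supplement. Allow roughly two to three days at 37°C. Since the evidence comes from one genetic background, send fresh BG plates too, and we will inoculate from both at equal density. Failure from both would suggest a real defect. Growth from SS agar alone would point to culture history, and we would sequence that culture against its parent to check for suppressors.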